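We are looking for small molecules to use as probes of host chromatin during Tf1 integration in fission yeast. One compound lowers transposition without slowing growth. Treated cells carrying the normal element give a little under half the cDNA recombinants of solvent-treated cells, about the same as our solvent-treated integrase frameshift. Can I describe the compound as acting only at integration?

That description would overlook a shortfall of roughly a third. Integrase protein promotes recombination even when it cannot catalyze integration, so cells blocked only at that step should keep about two-thirds of normal recombination. The frameshift scores lower because it lacks the protein.

Repeat the assay with several active-site mutants in solvent, confirming that their integrase is stable and inactive. Divide the treated cells' recombination frequency by those controls' mean. A ratio near one fits a late block. If it is near two-thirds, investigate protein levels, cDNA supply and recombination itself.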